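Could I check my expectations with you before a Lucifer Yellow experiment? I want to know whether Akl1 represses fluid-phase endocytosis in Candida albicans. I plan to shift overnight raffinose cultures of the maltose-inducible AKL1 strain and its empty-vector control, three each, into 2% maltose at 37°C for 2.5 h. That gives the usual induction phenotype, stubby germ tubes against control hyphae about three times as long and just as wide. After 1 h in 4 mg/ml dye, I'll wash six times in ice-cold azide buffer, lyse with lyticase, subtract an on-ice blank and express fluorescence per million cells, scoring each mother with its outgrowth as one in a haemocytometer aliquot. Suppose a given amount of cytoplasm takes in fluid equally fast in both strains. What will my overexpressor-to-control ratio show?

Your ratio should come out below one, even with identical endocytic rates. You count each mother plus outgrowth as one cell, but the control cells are bigger. Could that difference be too small to matter? Roughly, a 5 µm mother holds 65 µm³, and 2 µm wide tubes of 12 and 36 µm add about 40 and 115 µm³. That gives a ratio near 0.6, though vacuoles make volume an imperfect guide to cytoplasm. Size alone would therefore look like repression, and the on-ice blank won't correct it. I'd normalise to total cell protein, measured in a parallel aliquot without lyticase, and also compare induced strains under conditions that keep both as yeast.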